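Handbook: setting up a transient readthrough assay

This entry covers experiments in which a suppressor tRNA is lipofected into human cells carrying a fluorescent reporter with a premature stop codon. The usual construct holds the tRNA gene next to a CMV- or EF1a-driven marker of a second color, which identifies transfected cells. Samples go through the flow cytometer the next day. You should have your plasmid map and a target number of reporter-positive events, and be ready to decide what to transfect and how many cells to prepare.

The tRNA gene, which Pol III transcribes, shares a molecule with a strong Pol II cassette. That arrangement can cut the fraction of cells showing readthrough severalfold, to under 2% at 20 hours. The marker and the brightness of the remaining positive cells can both look normal.

1. Keep the tRNA gene on its own plasmid and co-transfect the marker. This matters most. Reversing the cassette is unlikely to help, because tandem and convergent layouts both suffer.
2. Inspect the backbone for other Pol II units, because mammalian resistance cassettes are easily overlooked.
3. If one plasmid is essential, test a weaker marker promoter, because the loss appears to depend on cassette activity.
4. Pilot the tRNA-only plasmid, the combined plasmid and the two-plasmid mixture. Match copy numbers and equalize mass with promoterless filler so that dose cannot explain a difference.
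5. Include a marker-only control to establish background readthrough. Add a combined plasmid with an inactive Pol II cassette to separate activity from size.
6. Measure early and at your endpoint, because the deficit can widen. Record reporter-positive cells as a percentage of all live cells, and report brightness separately, since it can conceal the loss.
7. Calculate cells to harvest as desired events / (positive fraction × recovery), using the pilot fraction. Until you have it, allow a margin of tenfold fewer positives for a combined plasmid than for the tRNA alone. Collecting 10,000 events at 1% positive and 50% recovery takes two million cells.

The evidence is limited to one cell line, the first 20 hours and promoters less than about 650 bases apart, with tRNA output inferred from readthrough. The mechanism is unproven, and integrated and viral constructs are untested. Use your pilot to confirm that separate plasmids preserve readthrough.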